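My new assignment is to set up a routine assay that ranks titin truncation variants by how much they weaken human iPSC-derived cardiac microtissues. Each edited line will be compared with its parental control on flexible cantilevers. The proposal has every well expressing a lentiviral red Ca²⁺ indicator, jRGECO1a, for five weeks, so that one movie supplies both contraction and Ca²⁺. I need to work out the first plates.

Five weeks with a Ca²⁺-binding protein in every well is what catches my eye. About a month of GCaMP6f strengthens PLN p.Arg14del heart tissues and lowers several of their stress markers, probably through buffering. That is known for one genetic background, and I have a different gene and indicator, so it gives me a reason to check. Sharing the indicator with controls is no safeguard, because it could help some lines more than others and disturb my ranking.

First, I need wells without it. I will divide each differentiation of every line, including the parent, among no virus, dose-matched empty virus and indicator virus. I will start at eight tissues per arm, repeat over independent batches and adjust for the scatter.

Next, I will read deflection on one instrument with age, pacing and external Ca²⁺ held equal. For each variant and arm, R is mean variant force divided by mean parental force. The untransduced 1 − R is my deficit.

Then I will calculate I = R(indicator) / R(empty virus). A value above one points to masking. I must also look at absolute forces, since weaker controls can raise that ratio just as stronger mutants can.

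For uncertainty, I will fit log force against batch, genotype, virus and the genotype-by-virus interaction, then exponentiate the confidence limits of the indicator-versus-empty interaction. Before collecting anything, I will decide how large a shift would matter to the ranking.

Indicator wells can supply force for a variant only when empty virus leaves R essentially unchanged and the interval for I excludes that shift. A wide interval that happens to include one will not qualify.

The first plates will therefore carry all three arms. I will rank variants from untransduced wells and describe the Ca²⁺ traces as measurements made under indicator expression.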